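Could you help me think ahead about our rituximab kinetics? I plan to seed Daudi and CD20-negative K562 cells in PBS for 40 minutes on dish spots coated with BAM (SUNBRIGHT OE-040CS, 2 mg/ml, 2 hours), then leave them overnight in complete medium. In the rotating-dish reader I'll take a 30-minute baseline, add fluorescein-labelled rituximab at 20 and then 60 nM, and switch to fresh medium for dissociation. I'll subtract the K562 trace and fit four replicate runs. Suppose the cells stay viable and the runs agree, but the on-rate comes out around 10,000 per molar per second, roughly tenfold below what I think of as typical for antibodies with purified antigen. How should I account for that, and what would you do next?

The natural reading is that rituximab simply binds more slowly on living cells, and 10,000 per molar per second is plausible there. Its epitope is a small CD20 loop close to a crowded membrane, much less accessible than a purified antigen.

Could the BAM tether be responsible? It would have to hide or alter most of the CD20 you measure. However, its oleyl chains anchor the underside of the cell, leaving the rest exposed, and the cells have recovered overnight and remain viable. Obstructed receptors at the contact patch would mainly reduce signal amplitude, so a tenfold slowing from tethering is very unlikely.

Next, I would make sure the association phases show enough curvature to fit well. Ignoring dissociation, your rate implies half-times of roughly an hour at 20 nM and 20 minutes at 60 nM. Follow dissociation for several hours, since bivalent binding can make it slow, and then calculate the apparent affinity. I would accept your figure and report it as the apparent on-rate on live Daudi cells.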